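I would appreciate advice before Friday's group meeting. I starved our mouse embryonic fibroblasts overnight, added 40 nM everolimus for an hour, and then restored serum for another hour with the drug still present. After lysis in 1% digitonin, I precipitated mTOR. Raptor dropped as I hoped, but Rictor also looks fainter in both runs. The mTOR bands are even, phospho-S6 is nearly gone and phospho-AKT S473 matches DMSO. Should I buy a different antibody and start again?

Keep your antibody and replicate the Rictor decrease as a probable drug effect. Under these conditions, I would expect both partners to fall while phospho-AKT holds. The familiar short-term selectivity of everolimus describes signaling, whereas your precipitate measures associations that withstand extraction.

1. Collect at least four matched biological replicates, each with starved, refed DMSO and refed everolimus dishes. Starve for twelve hours and keep your drug timing. Refeeding alone can raise Rictor recovery by roughly a third, so the starved dish helps separate a blocked rise from loss of existing complexes.

2. Compute (partner / precipitated mTOR) for everolimus over the same ratio for DMSO. Do this separately for Raptor and Rictor, and never use Rictor as the reference. Blot both phosphoproteins from those lysates.

3. Confirm with a reciprocal IP. Also try sapanisertib at the lowest dose that suppresses substrate phosphorylation, to test whether kinase inhibition alone explains the loss.

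On Friday, describe a preliminary reduction in recoverable mTOR-Rictor association with preserved AKT phosphorylation. The mechanism is unresolved, and the complexes may separate only after lysis.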